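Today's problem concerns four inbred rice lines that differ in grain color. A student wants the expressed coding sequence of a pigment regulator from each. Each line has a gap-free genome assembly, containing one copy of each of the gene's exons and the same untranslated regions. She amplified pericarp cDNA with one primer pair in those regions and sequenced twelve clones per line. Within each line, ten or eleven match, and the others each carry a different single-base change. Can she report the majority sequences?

Before we count votes among clones, let us recall when that goes wrong. An inbred plant can carry duplicated first exons that splice onto the same downstream exons. If the two transcripts have different 5′ untranslated regions, a forward primer may amplify one far better than the other, and the winning sequence then reflects the primer. That is why, when the locus is unknown in our lines, we use two different forward primers from the start and trace any disagreement to genomic DNA.

Now look at what she knows. Every line has its own complete assembly, with just one copy of each exon. There is no second first exon upstream to supply a competing transcript. The lines are inbred, so we expect one allele apiece, and the untranslated regions are conserved, so her primers meet the same sites throughout. A second forward primer has no hidden copy to uncover. Her single pair is enough.

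So she proceeds in the ordinary way. First, she trims away vector and primer sequence and checks that good reads cover the entire coding region. Second, she aligns the clones within each line and takes the consensus. Third, she examines the stray changes. Each appears once, at its own position, in an otherwise identical clone, which is what we expect from errors in reverse transcription or PCR. Fourth, she aligns each consensus to that line's assembly to confirm the bases and splice junctions, and translates it to check the reading frame. Finally, she keeps a clone that matches the consensus exactly for later work.

Yes, she can report the four majority sequences as the coding sequences expressed in pericarp. If one looks defective and she wants to claim that it explains the grain color, her next experiment is complementation.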